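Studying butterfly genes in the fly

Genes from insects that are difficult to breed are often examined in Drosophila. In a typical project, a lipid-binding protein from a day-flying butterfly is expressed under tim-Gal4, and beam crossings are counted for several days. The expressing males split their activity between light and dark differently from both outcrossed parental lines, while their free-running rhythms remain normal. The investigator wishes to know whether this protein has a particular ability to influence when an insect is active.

The deciding comparison is with flies that make other proteins. Under tim-Gal4, even β-galactosidase or luciferase can redistribute daily activity without changing period or rhythm strength. Parental lines lack any driven protein and cannot reveal this effect.

Express both reporters with the same driver in matched backgrounds, and monitor every genotype together, including parental controls. Compare the per-fly index (D − N)/(D + N), where D and N are mean day and night activity. Specificity requires that the butterfly protein differ from both reporters and its parental controls. If the reporters reproduce the shift, there is no evidence of a specific effect.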